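A few immature lymphoid cells linger in the lungs of mice lacking Rag2 and Il2rg. I note from my reading that these hosts are assumed to have none, so after a marrow graft the stragglers pass the usual marker gates and are booked as donor cells.

Cultured retina has a similar problem. The stain for axons, βIII-tubulin, also marks some glia, which migrate out in greater numbers after loss of blood supply and make regrowth look larger. Both times, a trusted marker hides one population inside another's total.

Now for my own job.

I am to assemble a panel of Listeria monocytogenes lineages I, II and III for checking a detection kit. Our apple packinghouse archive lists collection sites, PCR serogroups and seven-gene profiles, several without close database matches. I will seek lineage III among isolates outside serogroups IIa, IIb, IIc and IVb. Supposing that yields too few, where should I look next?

My search treats each familiar pattern as the property of one lineage, even for genotypes nobody has placed. The IIb boxes could be my donor gate or stained area, with lineage III tucked inside like the host cells or glia. I might declare the archive short of lineage III, and even put one on the panel as lineage I.

Lineage III can carry ORF2819, giving IIb, and need not be rare in packinghouses. I will therefore pull the IIb isolates that differ from all known types at two or more loci. I'll concatenate and align their seven genes, add references from all four lineages, and draw a neighbor-joining tree. Novelty alone proves nothing, so only clearly placed isolates go on the panel. Any with weak support or conflicting loci get genome sequencing first.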